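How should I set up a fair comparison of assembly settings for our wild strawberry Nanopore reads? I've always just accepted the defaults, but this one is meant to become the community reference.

Compare assemblers first, then tune the best one, because the choice of program usually matters more than its settings. Before starting, estimate genome size, heterozygosity and ploidy from accurate reads with GenomeScope and Smudgeplot. Diploid Fragaria vesca is roughly 220 to 240 Mb, but other wild strawberries can be polyploid.

Freeze one read set, with the same super accuracy basecalling and filtering, say Q10 and 5 kb if that leaves at least 40×. Run Flye and NextDenovo at their recommended settings, adding hifiasm in ONT mode for R10.4.1 reads. For the best two, change one thing at a time, such as minimum read length (5, 10 or 20 kb) or minimum overlap. About a dozen runs is plenty. Give each equivalent polishing and haplotig handling, and compare before scaffolding.

Decide your ranking beforehand. I'd put structural correctness first, judged from read alignments with Inspector, then Merqury completeness and accuracy, ideally using Illumina reads from the same plant. Follow with BUSCO, the LTR Assembly Index and telomere counts, leaving N50 last because misjoins inflate it.

Before discarding a run, compare which BUSCO genes it recovers, since similar totals can hide different sets. If you also try wtdbg2 on older, noisy reads, runs with ordinary and homopolymer-compressed k-mers may supply different genes and joins. If so, combine them with quickmerge and judge that as another candidate, watching for added duplication.

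Rerun the finalists on two random 80% subsets to see whether their differences exceed sampling noise. If the defaults tie, keep them, and publish the commands and versions with the reference.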